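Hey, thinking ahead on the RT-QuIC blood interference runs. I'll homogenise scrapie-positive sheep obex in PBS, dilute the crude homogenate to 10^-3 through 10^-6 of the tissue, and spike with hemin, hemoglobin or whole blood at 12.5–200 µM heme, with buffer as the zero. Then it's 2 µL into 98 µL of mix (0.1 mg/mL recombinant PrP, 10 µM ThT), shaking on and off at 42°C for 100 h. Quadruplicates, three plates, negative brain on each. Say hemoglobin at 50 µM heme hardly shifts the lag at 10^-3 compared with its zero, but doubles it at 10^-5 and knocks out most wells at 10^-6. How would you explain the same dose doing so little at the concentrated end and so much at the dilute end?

Let's put the amounts up first. We dilute 50 µM heme fiftyfold, giving 1 µM in every well against roughly 4–6 µM substrate. Hemoglobin vastly outnumbers seeds at every dilution, so we aren't simply using it up on seeds at the concentrated end.

We do dilute brain material along with the seeds, so could that material be mopping up the inhibitor? At 10^-3 we have roughly 0.1 mg/mL brain protein against 0.8 mg/mL hemoglobin, whose heme is tightly held. It would have to neutralise several times its own mass, which is unlikely, although lipid binding could matter more for free hemin.

Could we just be seeing quenched ThT? Equal dimming would barely move a steep rise and wouldn't selectively erase dilute wells.

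So we're most likely seeing partial inhibition with very different amounts of seed to spare. At 10^-3, lag is near its floor, and crude brain itself can hold the reaction back, so losing much of the effective seeding barely shows. At 10^-5, lag depends strongly on seed number and needs more rounds of amplification. At 10^-6, the same handicap leaves most wells without a productive seed or pushes them beyond 100 hours. Hemoglobin costs us sensitivity, and strong samples mask that loss.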